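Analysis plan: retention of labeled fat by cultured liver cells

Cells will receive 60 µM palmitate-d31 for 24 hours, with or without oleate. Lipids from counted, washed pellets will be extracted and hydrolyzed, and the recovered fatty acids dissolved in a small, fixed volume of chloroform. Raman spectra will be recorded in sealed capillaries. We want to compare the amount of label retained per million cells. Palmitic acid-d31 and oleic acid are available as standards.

We will calibrate with the two fatty acids dissolved in chloroform. Such mixtures are unsuitable for assessing order in intact palmitate-loaded droplets, whose tightly packed chains call for DPPC-d62/DOPC references. Here the measurement is made in solution, where the original packing has been lost. Labeled chains in extracts and standards share the same environment, so an ordinary concentration curve applies.

Standards will include a solvent blank and at least five palmitic acid-d31 concentrations bracketing the extracts. A middle concentration will be prepared with and without oleic acid to check for interference. Capillaries, temperature and acquisition settings will be identical throughout.

For each spectrum, we will subtract a linear baseline, integrate 2000–2300 cm⁻¹, and divide by the area of the chloroform band near 667 cm⁻¹. Linear regression of this ratio on standard concentration will provide the calibration. Extract concentrations will be multiplied by volume and divided by cell count, then reported as palmitate-d31 equivalents per million cells. A spiked unlabeled pellet will check recovery, and treatments will be compared using independent cultures as replicates.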